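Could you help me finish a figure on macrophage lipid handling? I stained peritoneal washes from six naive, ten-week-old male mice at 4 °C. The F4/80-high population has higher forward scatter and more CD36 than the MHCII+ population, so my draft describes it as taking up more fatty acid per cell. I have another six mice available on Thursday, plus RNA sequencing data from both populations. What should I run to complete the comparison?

Surface CD36 measured in the cold need not match what a cell displays during uptake. MHCII-high macrophages gain it within 20 minutes at 37 °C, and the MHCII+CD206+ subset takes up more BODIPY C16 than the larger, brighter residents. Your draft probably has the order backwards.

On Thursday, give priority to the functional assay. Put one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. After two cold washes with BSA buffer, stain for viability and subset markers, including CD206, and acquire straight away. Pair the subsets by mouse.

Also stain CD36 after holding cells warm or cold for 20 minutes. Subtract background and divide warm by cold within each subset. A ratio above one suggests your original stain understated availability.

For corroboration, stain permeabilized cells for CPT1A and look up Cd36 and Pparg in your sequencing. These and TMRM should favor the MHCII+ cells. Don't call the uptake CD36-dependent without blocking or deleting the receptor.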